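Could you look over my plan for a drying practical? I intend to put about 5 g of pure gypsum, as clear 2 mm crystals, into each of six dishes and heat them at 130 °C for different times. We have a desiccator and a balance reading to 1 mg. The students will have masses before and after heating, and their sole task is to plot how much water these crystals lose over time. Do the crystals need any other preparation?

Use them as they are. Crystals this large cause trouble when someone asks whether bassanite can inherit the gypsum's lattice orientation, since they give an unoriented bulk product despite their aligned surface needles. For that question I would grind first and use low-dose electron diffraction. Your students are measuring lost water, and the balance reads the same whichever way the product crystals point. Grinding could also alter the drying rate you want to plot.

1. Weigh each dry dish with its lid, then weigh it again with the crystals.
2. Heat the dishes uncovered, with the crystals spread to the same depth.
3. Remove each at its appointed time, cover it and cool it in the desiccator.
4. Weigh promptly, before the product takes up moisture.
5. Divide the mass lost by the starting mass of gypsum.

Full conversion to bassanite corresponds to a loss of 15.7%, and removal of all the water to 20.9%. Mark both levels on the graph and run the practical with whole crystals.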